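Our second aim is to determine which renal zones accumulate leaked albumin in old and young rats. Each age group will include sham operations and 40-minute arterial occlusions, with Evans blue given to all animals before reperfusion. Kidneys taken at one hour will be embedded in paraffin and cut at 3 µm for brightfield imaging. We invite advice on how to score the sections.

The obvious objection, that old kidneys leak protein anyway, is met by the shams at each age. Less obvious is that the only label mentioned is one admired in whole tissue, while the measurement will be made on an extremely thin, processed sample. Such a label may disappear from view although its carrier remains. Extraction and a short light path are candidate explanations, both unproven.

For Evans blue in reperfused rat kidney, qualitative evidence indicates that the leaked fraction is what disappears, while newly arrived blood stays blue. A score based on blue area would therefore mostly measure vessel contents, and an age difference in congestion could be reported as a difference in permeability.

The aim should name albumin immunostaining as its readout, with dye serving for gross leak and reperfusion. Begin with primary antibody at 1:1000 overnight at 4 °C and peroxidase detection. Adjust until young shams show only light staining of vessels and small droplets. Quench endogenous peroxidase, and run no-primary and chromogen-only controls on injured kidney. Then report the percentage of tubules with luminal or diffuse cytoplasmic albumin by zone, including the corticomedullary boundary.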